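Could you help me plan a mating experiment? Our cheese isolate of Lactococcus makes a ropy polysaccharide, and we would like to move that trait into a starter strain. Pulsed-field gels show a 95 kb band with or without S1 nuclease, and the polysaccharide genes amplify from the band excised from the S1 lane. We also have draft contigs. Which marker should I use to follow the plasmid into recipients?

Large circles can stay in the well until S1 opens them, then co-migrate with a similarly sized plasmid. Your band therefore holds at least one replicon, and a backbone marker could track the wrong one.

Blot both lanes, including wells, and probe separately for each candidate replicon and the polysaccharide genes. Signal shifting from well to band identifies a retained circle. Because some circles migrate untreated, also cut each replicon once, far from putative ends: circles yield one full-length fragment, linear plasmids two shorter ones. Choose a marker unique to whichever carries your genes.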